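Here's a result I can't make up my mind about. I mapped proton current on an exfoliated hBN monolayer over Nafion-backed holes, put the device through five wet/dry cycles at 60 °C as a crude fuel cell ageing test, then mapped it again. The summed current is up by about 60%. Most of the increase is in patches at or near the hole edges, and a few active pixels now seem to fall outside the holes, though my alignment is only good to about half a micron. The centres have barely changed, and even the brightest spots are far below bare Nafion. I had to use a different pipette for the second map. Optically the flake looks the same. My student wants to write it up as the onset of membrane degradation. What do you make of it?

My best bet is that cycling has changed the contact or seal at the hole rims, rather than degraded the hBN lattice. Unchanged centres argue against general deterioration. In order of likelihood, I'd consider these causes:

1. Nafion swelling and shrinking has lifted or wrinkled the flake, letting water or polymer spread underneath and enlarge the active area. Strained rims and wrinkles pass protons more easily, and a wrinkle connected to a hole can give real current over the support, probably through water beneath it. Look for blisters, ridges and raised rims by AFM. Gentler humidity ramps and clamping the flake edges should help.
2. The second pipette made a wider meniscus, catching the holes from further away and inflating the sum. Compare edge widths, then map aged and uncycled devices with one pipette at matched humidity and pixel spacing.
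3. Small cracks have opened at the strained rims. Currents far below bare Nafion exclude large tears, but not nanoscale pinholes, so check whether isolated hotspots persist and grow.

Start with the single-pipette comparison, including a bare Nafion reference, and register the maps to AFM using fiducials. With half-micron alignment, those outside pixels prove little yet. If they really are outside, check whether they follow a wrinkle to a hole, even a neighbouring one, before calling them leaks. Compare centres and rims separately, hole by hole.

If that remains ambiguous, follow a fresh device through zero, one, five and ten cycles alongside a thick hBN control, where any current would indicate leakage. For now, your student can report increased edge current after cycling, but calling it degradation is premature.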